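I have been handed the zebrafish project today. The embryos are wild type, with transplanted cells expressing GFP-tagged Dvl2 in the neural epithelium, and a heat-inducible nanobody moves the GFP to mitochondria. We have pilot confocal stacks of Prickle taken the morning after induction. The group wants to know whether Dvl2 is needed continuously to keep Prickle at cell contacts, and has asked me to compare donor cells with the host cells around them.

My first thought is that native Dvl will cover for whatever we remove. I cannot assume that. Abruptly extracting part of a multivalent assembly might destabilize the rest or carry untagged molecules away. A mutant would not settle the question either, since it has had time to adjust.

The biggest weakness is the overnight wait. A released partner can regain the membrane in about an hour, so normal pilot stacks would tell me little. I will find the shortest tolerated heat shock that clears junctional GFP, fix one batch the moment it ends, and fix more every hour. Each gets two scores, one for membrane association and one for asymmetry, because Prickle could come back without its polarity.

The next weakness is the host reference. These complexes span contacts, so disruption could travel into cells with no GFP and shrink the very difference I am measuring. I will place a circle of constant size in the cytoplasm, away from membranes, and read Prickle one cell at a time outward from each edge of the graft. I will average by embryo, keeping directions apart. Only cells beyond the point where the signal settles to baseline will count as reference.

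Then come the supporting checks. I need unheated siblings, heated embryos without nanobody, and nanobody embryos without target. I will compare wild-type and dvl2 mutant backgrounds and stain for native protein, since abundance on a blot says nothing about position. For several partners, I will bleach junctions and multiply prebleach intensity by (1 − normalized recovery plateau) to get the stable amount. A cleavable Dvl2 will provide independent confirmation, while total Prickle, cadherin and actin should stay unchanged.

The precedent is just one scaffold in fly wings, and fish have several Dvl genes that might buffer it. Titrating the tagged construct will test that.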